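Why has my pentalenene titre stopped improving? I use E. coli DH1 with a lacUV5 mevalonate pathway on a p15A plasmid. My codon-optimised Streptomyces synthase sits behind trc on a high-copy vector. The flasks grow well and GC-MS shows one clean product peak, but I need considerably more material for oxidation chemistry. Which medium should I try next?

Try a different synthase promoter before a different medium. Even with good codons and many gene copies, trc can supply too little enzyme. Leftover farnesyl diphosphate (FPP) inhibits mevalonate kinase, so the shortage probably slows your upstream pathway too, and richer broth is unlikely to cure that.

Put the synthase alone under T7 on a compatible ColE1-type plasmid and leave your p15A plasmid as it is. Move both into DH1(DE3), because plain DH1 has no T7 RNA polymerase. Put your trc construct into that same new host, with the same pathway plasmid, as the control.

Try several IPTG levels, remembering that IPTG induces both plasmids, and sample the solvent overlay at 24, 48 and 72 hours. Titre is overlay concentration times remaining overlay volume, divided by aqueous volume.

A bacterial synthase like yours may give about three times as much product. The evidence covers few enzymes, and a plant synthase may gain only a fifth, so let your control decide. Then refine the medium with the better strain.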